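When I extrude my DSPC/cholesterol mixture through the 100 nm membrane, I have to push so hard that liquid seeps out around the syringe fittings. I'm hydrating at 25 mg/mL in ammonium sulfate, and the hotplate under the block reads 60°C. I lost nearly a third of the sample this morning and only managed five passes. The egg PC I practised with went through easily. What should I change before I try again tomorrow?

Your lipid is probably too cold. DSPC melts at about 55°C, and a hotplate reading 60°C can easily leave the membrane and syringes below that. Egg PC is already fluid at room temperature, which is why it went through easily.

Tomorrow, bring the block itself to 65 to 70°C, measured with a thermometer in its well. Hydrate at that temperature for 30 to 60 minutes with occasional vortexing, then let the loaded extruder equilibrate for ten minutes. Push slowly and keep the syringes warm, checking their temperature rating first.

Fit a fresh membrane and supports, since today's are probably clogged. Make about five passes through 400 nm and then 200 nm before 11 to 21 through 100 nm. An odd number leaves the product in the clean syringe. Five freeze and thaw cycles beforehand also help.

Before loading lipid, run hot buffer through. If that leaks, check the fittings and seals, which may have been damaged by the pressure. If buffer passes easily but the hot lipid still resists, dilute to 10 to 15 mg/mL with the same ammonium sulfate, or use a jacketed, gas-driven extruder if you need the higher concentration. Whenever resistance climbs, stop and reheat or change the membrane.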